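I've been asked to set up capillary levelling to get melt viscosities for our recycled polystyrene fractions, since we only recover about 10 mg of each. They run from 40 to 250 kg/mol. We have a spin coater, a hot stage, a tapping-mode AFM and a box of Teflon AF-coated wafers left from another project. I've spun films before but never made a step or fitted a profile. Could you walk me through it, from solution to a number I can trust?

Use bare silicon, because polystyrene slips on Teflon AF even in this slow flow. Your viscosities would read roughly two to five times too low, worst for the longer chains, and the fits would still look good.

Dissolve 10 mg in 0.35 mL of toluene, filter with a small PTFE filter, and spin at 2000 rpm onto centimetre squares of silicon and freshly cleaved mica, aiming for 150 to 200 nm. Vacuum anneal overnight at 120 °C. Float the mica film onto water, lift pieces onto the polystyrene-coated silicon, and dry.

Scan a straight edge, measuring both thicknesses carefully at a scratch, since thickness enters cubed. Heat at 150 °C, from about ten minutes for 40 kg/mol to overnight for 250, then quench and rescan.

Fit a numerical solution of the thin-film equation for surface tension over viscosity, taking about 31 mN/m. Trust it when three annealing times agree within 20% and a polystyrene standard matches published values.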